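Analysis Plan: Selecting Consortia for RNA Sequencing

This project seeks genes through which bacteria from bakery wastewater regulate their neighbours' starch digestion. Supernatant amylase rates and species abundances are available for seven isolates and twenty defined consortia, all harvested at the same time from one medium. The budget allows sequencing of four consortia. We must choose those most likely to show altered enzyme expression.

Because activity may saturate with density, per-cell extrapolation could direct sequencing toward consortia whose members merely multiplied or declined. We will therefore measure each isolate's activity-versus-density curve in pure culture, across its observed abundances, at fixed substrate and harvest time. After confirming that rates add, we will sum the curves at each consortium's member densities. The four consortia departing furthest from that expectation, relative to propagated uncertainty, will be sequenced. The unscaled monoculture sum will accompany each prediction as a benchmark. Departures will count only as candidates for regulation, since they include calibration error.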